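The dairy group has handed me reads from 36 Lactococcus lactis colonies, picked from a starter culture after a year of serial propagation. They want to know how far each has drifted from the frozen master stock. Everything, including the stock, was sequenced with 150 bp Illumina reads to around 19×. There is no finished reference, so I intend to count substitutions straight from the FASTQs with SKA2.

I could easily make this culture look more stable than it is. At 19×, many real k-mers fall short of the five copies SKA2 demands by default, and most substitutions could vanish without warning. First I'll run `ska cov`, including the thinnest libraries, and find the trough between erroneous and real k-mers. That count, probably 3, goes into `ska build --min-count`. I should then catch roughly nine SNPs in ten. Since that expectation comes from simulation, I'll compare distances across thresholds before telling anyone the starter hasn't changed.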